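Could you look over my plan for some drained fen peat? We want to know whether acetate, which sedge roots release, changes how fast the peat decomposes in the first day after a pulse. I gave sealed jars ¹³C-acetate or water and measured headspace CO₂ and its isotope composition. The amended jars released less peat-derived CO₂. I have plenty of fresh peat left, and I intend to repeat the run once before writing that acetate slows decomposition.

Make the repeat a paired experiment, with ¹⁵N pool dilution alongside the gas measurements. Microbes can burn your acetate in place of peat carbon while still dismantling peat for nitrogen. Peat-derived CO₂ can then drop as gross nitrogen mineralisation climbs severalfold, so the gas alone could give you the wrong direction.

1. For every replicate of each treatment, including water, prepare one gas jar and three extraction jars. Use several acetate doses and equalise moisture.
2. Give the gas jars ¹³C-acetate or water, and measure CO₂ and ¹³C at 4 and 24 hours.
3. Treat the extraction jars identically, also mixing in 99 atom% ¹⁵NH₄Cl at about 3 mg N per kg. More nitrogen could dampen the response.
4. Extract one set immediately, one at 4 hours and one at 24 hours. Shake 10 g with 50 mL of 1 M KCl for an hour, then filter.
5. Diffuse the ammonium onto acid traps with MgO for about three days. Measure ammonium-N per mass of peat, M, and its ¹⁵N atom% excess, E. Concentration alone misses whatever microbes take up.
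6. Calculate peat CO₂ as total CO₂ × (A_acetate − A_amended)/(A_acetate − A_control), where A is atom% ¹³C.
7. Calculate gross mineralisation over time t as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) if M is steady.

Report each flux as amended minus control. If both fall, your claim gains support. If nitrogen release rises while peat respiration falls, report decoupling and drop the claim of slowing.

The calculation assumes constant rates and no return of immobilised label, so stop at a day and compare intervals. Pilot your top dose, sampling sooner if ammonium nearly vanishes.

The evidence is thin and concerns glucose in forest soil, so your run must establish whether peat behaves similarly. Extra ammonium could also come from microbial turnover, so it suggests faster breakdown without proving it.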